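Widefield calcium imaging is meant to show when a mouse's cortex becomes active. Through the skull, however, running can produce a rise and fall in brightness unrelated to calcium. Blood absorbs the light, and vessel constriction may explain the rise. A reference wavelength doesn't reliably remove it.

Ultraviolet absorbance is meant to measure dipicolinic acid released from boiled spores. Other material absorbs alongside it, in amounts that vary between preparations, so a buffer blank can make deficient spores look normal. Both standard corrections fail to represent what the sample itself does to the light.

**Exercise**

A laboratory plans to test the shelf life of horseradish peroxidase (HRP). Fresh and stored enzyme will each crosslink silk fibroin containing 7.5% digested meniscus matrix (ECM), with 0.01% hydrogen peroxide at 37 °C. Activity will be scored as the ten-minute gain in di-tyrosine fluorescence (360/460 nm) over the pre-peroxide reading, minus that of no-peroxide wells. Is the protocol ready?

**Solution**

The score assumes that everything except the product behaves identically in sample and blank. Where that fails, the difference is booked as product. ECM is the interfering material here, and like blood during running, it changes just when the signal does. Scores may understate crosslinking, perhaps unequally for the two enzymes, giving a wrong shelf life.

ECM loses fluorescence for about ten minutes once HRP and peroxide are present, with greater loss at higher peroxide doses. Neither planned correction includes that loss, and the endpoint falls near its deepest point.

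Extend the run, reading at least every five minutes. For each enzyme, add silk-only and 7.5% ECM-only wells with both reagents. Zero ECM where its dip ends, reporting the drop, and zero the rest at the start. Compare each blend with its components' sum. They may not be additive, so subtracting ECM from the blend cannot be trusted to isolate silk crosslinking.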